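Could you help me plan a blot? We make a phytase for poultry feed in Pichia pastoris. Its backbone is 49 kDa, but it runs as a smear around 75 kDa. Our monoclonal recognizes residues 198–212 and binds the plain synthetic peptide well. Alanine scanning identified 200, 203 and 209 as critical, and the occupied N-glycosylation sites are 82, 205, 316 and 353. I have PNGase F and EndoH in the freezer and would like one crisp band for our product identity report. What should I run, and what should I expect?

Run both digests, and be prepared for the PNGase F lane to be faint or blank. Asn205 lies between your antibody's contacts. When PNGase F removes that glycan, it converts the asparagine to aspartate, putting a negative charge inside the epitope. Your peptide result shows that the antibody needs no sugar, but neither that result nor the alanine scan tests the new charge.

1. Divide one preparation into untreated, EndoH and PNGase F samples with equal protein loads. Add a lane of PNGase F alone to identify its band near 35 kDa.
2. Sketch the expected blot. In the PNGase F lane, draw a dashed outline at 49 kDa labelled "protein present but possibly undetected."
3. Predict EndoH separately. It leaves the asparagine intact with one sugar attached, so binding may survive. Pichia usually makes high-mannose glycans, making this your better prospect for a band near 49 kDa, although resistant glycans would leave some material higher.
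4. Run three matching gels. Stain one for total protein, blot one with your monoclonal, and blot the third for a tag or an epitope far from all four sites.
5. Read any blank lane against these controls. A stained band and a positive control blot mean that your monoclonal has lost recognition. If both blots are blank, check transfer. If the stained band is also absent, suspect protein loss.
6. If you need the cause, compare binding to two synthetic 198–212 peptides, one with asparagine and one with aspartate at 205.

The evidence for this kind of failure is narrow, and the charge explanation is plausible but unproven, so your antibody may tolerate the digest. Until you have seen it do so, plan the report around the EndoH lane and the control blot.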